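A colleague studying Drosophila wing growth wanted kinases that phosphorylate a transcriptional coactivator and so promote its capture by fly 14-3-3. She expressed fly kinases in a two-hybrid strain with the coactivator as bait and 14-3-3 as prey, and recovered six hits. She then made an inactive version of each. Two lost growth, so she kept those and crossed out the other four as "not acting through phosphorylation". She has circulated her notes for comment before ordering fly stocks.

Crossing out those four may remove the very kinase she is looking for, and the label claims more than her plates show. Many kinases bind 14-3-3. One that also contacts the coactivator could join the two hybrids well enough to give colonies while inactive, yet phosphorylate the coactivator when active. Both plates would look alike. The label should read "activity not required in yeast; phosphorylation undetermined".

She should first repeat the six with inactive-kinase and empty-prey controls, discarding only those that do not reproduce or do not need prey. Next she should test whether each kinase, active and inactive, co-immunoprecipitates with 14-3-3. Association would make bridging credible, though it would neither prove it nor argue against catalysis.

The decisive experiment takes all remaining hits into mammalian cells, including her two favorites, which could fail there. Each needs three conditions at comparable expression: coactivator with active kinase, with inactive kinase and with empty vector. She should immunoprecipitate the coactivator and take the ratio of phosphoprotein stain to total protein. Using equivalent lysates, she should then pull it down with immobilized recombinant fly 14-3-3 and take the ratio of bound to input.

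A kinase earns its place when the active form pushes both ratios above both controls by more than replicates vary, however its mutant behaved in yeast. Anything else is "not detected", because one extra phosphate can vanish against a heavily phosphorylated background.

She can then titrate active and inactive forms in a transcriptional reporter assay. The clearest starting cases are those that also needed catalysis in yeast and do not bind 14-3-3.

Support for this masking effect is limited, so her own comparison must show whether it affects these fly proteins. Successful hits are still candidates. She will need a non-phosphorylatable coactivator to assign the site, purified proteins to show direct action, and perturbation of the endogenous kinase to establish a role in the wing.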